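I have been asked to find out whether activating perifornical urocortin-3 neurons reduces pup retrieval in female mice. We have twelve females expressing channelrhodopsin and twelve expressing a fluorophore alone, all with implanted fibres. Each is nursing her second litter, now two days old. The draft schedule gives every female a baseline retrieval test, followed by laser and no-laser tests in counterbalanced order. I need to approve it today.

A hasty result would credit the neurons with any slowing caused by light, tethering or growing pups, so the fluorophore controls need identical testing.

Could the baseline itself hide the effect? That happens in pup-naive virgins, where one unstimulated encounter can establish parenting that stimulation no longer overrides. These females are on their second litters, however, so that learning happened long ago and another test adds little.

I will approve the schedule. We will record baselines, counterbalance the laser order, and compare the ON minus OFF change between groups, treating failed retrievals as censored latencies.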